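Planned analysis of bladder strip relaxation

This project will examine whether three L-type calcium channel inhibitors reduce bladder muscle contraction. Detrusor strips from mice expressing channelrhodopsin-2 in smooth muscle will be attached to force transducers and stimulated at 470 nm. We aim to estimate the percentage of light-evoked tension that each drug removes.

The stimulus will be fixed by a calibration before any drug effect is estimated. Simply maximizing force is risky: in aorta from one ChR2(H134R) line, strong light produces nearly complete contraction with L-type channels blocked, and it raises pH in isolated cells. That is reason to check bladder, without assuming that the aortic thresholds apply.

We will first establish that 1 µM nifedipine nearly eliminates the strips' KCl response. Matched strips with and without nifedipine will then receive seven-minute exposures between about 0.02 and 7 mW/mm² at the tissue surface, with closely spaced settings under 0.2. At each setting, block will equal one minus the nifedipine plateau divided by the control plateau. The greatest irradiance giving at least 95% block will be the ceiling. Any working intensity over 0.1 mW/mm² must also leave intracellular pH stable. Should no setting qualify, we will use KCl.

After checking that the drugs withstand blue light, we will estimate their effects at one intensity within the qualifying range, with nifedipine as the positive control, even at the cost of submaximal force.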